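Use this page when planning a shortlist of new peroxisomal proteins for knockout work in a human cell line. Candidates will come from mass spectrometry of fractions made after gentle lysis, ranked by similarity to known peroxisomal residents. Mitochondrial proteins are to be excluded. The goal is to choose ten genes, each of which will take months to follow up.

1. Pilot differential centrifugation before defaulting to a gradient, because the ranking depends on how far apart these two organelles run. In gently lysed osteosarcoma cells, fine pelleting steps separate them better than 8–18% iodixanol, though that gradient distinguishes them and gives the better overall map.
2. Clear the lysate at 200 × g, take nine pellets at ascending forces through 120,000 × g, and keep the remaining liquid. The benefit isn't established with fewer spins.
3. Blot each fraction for peroxisomes, mitochondria, endoplasmic reticulum, lysosomes and endosomes. Your line needs its own check because outcomes differ among labs. Mouse liver, for example, separates well on denser iodixanol after pelleting.
4. Normalise proteomic profiles to sum to one and compare candidates with all five marker sets. Endosomal proteins can pellet with peroxisomes, so a close match alone could waste a knockout.
5. Pick the ten genes only once peroxisomal markers reproducibly stand alone. If they don't, hold the order and pilot pelleting followed by 20–27.5% iodixanol steps.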